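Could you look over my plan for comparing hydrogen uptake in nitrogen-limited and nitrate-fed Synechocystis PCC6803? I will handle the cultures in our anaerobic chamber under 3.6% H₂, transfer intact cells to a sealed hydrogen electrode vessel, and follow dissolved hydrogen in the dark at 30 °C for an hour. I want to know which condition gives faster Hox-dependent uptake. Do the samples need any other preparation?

Your preparation is fine. Extra steps are needed when cleared Synechocystis extract is assayed with benzyl viologen under this atmosphere, because net dye reduction stops after about half an hour, even without air. There you would desalt into anoxic buffer and add 2.5 mM reduced glutathione.

You are measuring hydrogen directly in whole cells, so you have neither an extract to desalt nor a dye reaction to sustain. Calibrate the electrode, keep the suspensions anoxic, and subtract the drift of cell-free medium. Then compare initial uptake rates per unit biomass as planned.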